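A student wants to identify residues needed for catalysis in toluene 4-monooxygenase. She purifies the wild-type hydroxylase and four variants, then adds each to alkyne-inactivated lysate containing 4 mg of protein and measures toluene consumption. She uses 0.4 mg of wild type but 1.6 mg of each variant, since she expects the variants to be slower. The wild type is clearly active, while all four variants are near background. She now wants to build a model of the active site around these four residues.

Question 1. Do her data show that the residues are essential?

They do not. The variants were loaded at 0.4 mg per mg of lysate protein, against 0.1 for wild type. When lysate provides the reductase, ferredoxin and coupling protein, extra hydroxylase can depress the overall rate, probably by tying up whichever partner is scarcest. Activity can vanish by about 0.25, so even wild type might fail at her variant dose. Dividing by enzyme mass cannot correct this.

Question 2. How should she obtain comparable activities?

She should test every protein at 0.1, 0.2, 0.4 and 0.8 mg with 4 mg of protein from one lysate batch. Using only the proportional part of each curve, she calculates (supplemented rate − inactivated lysate rate) / mg of hydroxylase. Titration matters because these ratios have only slender support, from a different monooxygenase.

Question 3. What must she check before calling a variant inactive?

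She should add its highest dose to mock-treated lysate to look for inhibition, and retest it with equimolar ferredoxin and coupling protein. She should then confirm that it retains the γ subunit and two irons per αβγ unit.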